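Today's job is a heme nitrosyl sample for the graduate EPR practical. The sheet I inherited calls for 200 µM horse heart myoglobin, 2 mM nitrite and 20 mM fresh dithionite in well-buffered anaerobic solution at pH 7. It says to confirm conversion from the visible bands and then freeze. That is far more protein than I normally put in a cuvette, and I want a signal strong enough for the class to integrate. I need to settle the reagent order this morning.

Does concentrating the protein change anything? It would if the nitrosyl kept shedding NO and I had only a couple of reducing equivalents to rebuild it. Then I would follow reduction with excess NO donor to force rebinding. Here, though, dithionite is in hundredfold excess, so electrons won't run short, and ferrous myoglobin holds NO very tightly anyway. The sheet can stand as written. I'll order the listed reagents, mix them without air, check that the visible bands have stopped changing, and freeze the tube.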